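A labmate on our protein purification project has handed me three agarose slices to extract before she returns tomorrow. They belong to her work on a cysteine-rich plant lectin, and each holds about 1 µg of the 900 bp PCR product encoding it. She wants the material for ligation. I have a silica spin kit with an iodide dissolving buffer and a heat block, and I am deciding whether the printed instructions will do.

Melting agarose for a silica column needs extra care when the thing being recovered is protein. It can bind and then resist elution, possibly through oxidative crosslinking, so about 1% thiol goes in before heating.

These slices contain DNA, however. The cysteines belong to a lectin that is not in the tube, so there is no protein to crosslink and no reason to add reductant. I will dissolve, bind, wash and dry the column as the kit directs, elute in its usual buffer, and measure the DNA concentration for her ligation.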